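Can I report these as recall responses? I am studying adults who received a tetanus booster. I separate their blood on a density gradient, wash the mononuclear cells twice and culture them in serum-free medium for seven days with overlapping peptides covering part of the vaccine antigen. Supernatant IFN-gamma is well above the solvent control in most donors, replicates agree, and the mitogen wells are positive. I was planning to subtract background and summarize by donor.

**Best answer:** Your cells are washed and cultured without serum, so the plasma and its proteases have been removed. Peptides can give falsely low IFN-gamma after a week in diluted whole blood, probably through degradation, and recombinant protein is the safer choice there. That concern does not fit your isolated cells, which are plainly responding. Keep the pool, subtract each donor's solvent control and report as planned. Evidence on format effects is limited and mixed, so compare peptide with protein yourself if you ever move to long whole blood cultures.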